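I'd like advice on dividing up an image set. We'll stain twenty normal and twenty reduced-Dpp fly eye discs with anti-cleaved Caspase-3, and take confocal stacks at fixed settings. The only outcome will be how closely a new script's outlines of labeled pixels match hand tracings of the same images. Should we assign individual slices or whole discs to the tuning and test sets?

Bright induced samples beside nearly empty normal ones can tempt people to trust the emptiness. This antibody can miss baseline death despite a good positive control, so a biological baseline would call for checking Dcp-1 staining too, though its results vary between labs.

But that mistake requires an inference from labeling to actual death, and you make none. A dying cell that goes unstained is invisible to script and tracer alike, so keep your stain.

Assign whole discs, because adjacent slices resemble each other and would flatter the script. Tune on ten of each genotype, freeze the parameters, and report agreement on the remaining discs separately for each genotype.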